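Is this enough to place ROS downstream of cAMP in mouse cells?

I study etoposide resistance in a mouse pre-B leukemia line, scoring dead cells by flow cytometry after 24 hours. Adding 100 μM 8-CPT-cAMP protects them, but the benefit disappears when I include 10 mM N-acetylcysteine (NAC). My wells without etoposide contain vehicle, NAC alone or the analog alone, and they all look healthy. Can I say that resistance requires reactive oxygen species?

You first need a well containing NAC plus 8-CPT-cAMP without etoposide. Human B-cell precursor leukemia cells tolerate either compound but undergo heavy apoptosis with both, apparently for reasons unrelated to ROS removal. That would mimic your result. Whether mouse cells do the same is uncertain, so compare that well with your single treatments. If it shows clearly more death, set the NAC result aside, because subtraction cannot repair it. Repeat with 100 μM ascorbate, given an hour before the analog, checking that this pair is harmless and that ROS actually falls.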